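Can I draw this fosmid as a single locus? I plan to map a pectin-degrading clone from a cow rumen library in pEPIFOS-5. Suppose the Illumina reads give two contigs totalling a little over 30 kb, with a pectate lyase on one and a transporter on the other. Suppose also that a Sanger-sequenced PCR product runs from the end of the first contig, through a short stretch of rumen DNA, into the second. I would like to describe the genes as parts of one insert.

Yes, you can. The time to worry is when nothing joins the contigs. In rumen libraries made with this vector, such a clone can be one circle with two separate inserts divided by two full backbones, even at a normal total insert length. You would then need long reads, assembled with the vector left in, before claiming linkage. Your sequenced PCR product, however, passes from one contig to the other without meeting vector, so no backbone separates them. Fill the gap with that sequence and annotate the whole thing as one insert.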